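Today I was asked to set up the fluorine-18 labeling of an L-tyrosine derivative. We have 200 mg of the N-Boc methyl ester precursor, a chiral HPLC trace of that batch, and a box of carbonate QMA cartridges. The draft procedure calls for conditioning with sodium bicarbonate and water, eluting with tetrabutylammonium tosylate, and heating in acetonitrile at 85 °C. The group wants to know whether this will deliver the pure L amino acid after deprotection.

I should expect nearly racemic product, because base removes this precursor's alpha proton on heating. Tosylate looks mild, but it displaces basic anions from the resin and barely improves on hydroxide. Bicarbonate conditioning makes that eluate more basic still, so I will rinse with water only.

The precursor matters most. An N-Boc tert-butyl ester should retain most of its enantiomeric excess, and an N-trityl tert-butyl ester essentially all, even with hydroxide. I will request the trityl compound. That ranking rests on limited evidence, so I will compare precursor and product by chiral HPLC.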